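Dear student,

When is a disabled mechanism really out of action? Electrophysiologists study the fast gate of the chloride channel CLC-0 in a mutant, Y512A, whose second, slower gate supposedly stays open. It actually shuts quite often. Its briefer closures get counted as fast ones, so the fast gate seems more reluctant to open than it is.

Whenever we treat a weakened process as abolished, we charge its effects to something else. Keep that in mind for your project.

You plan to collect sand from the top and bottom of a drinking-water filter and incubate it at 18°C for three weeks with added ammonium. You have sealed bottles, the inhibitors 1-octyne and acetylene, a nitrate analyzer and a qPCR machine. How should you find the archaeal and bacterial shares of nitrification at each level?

It is tempting to stop the bacteria with octyne and call the remainder archaeal. Octyne would then be your mutation, and any bacteria still working would be your slow gate, inflating the archaeal share. Unlike long channel closures, though, bacterial nitrate cannot be recognized and trimmed from the record.

In stream sediment, even replenished 4 µM octyne can leave bacteria substantially active, and unequal inhibition can imitate a depth trend. For filter sand this is only a suspicion, so test it.

Give each level uninhibited, octyne, acetylene and no-ammonium bottles, ideally with several octyne doses. Follow nitrate, and count bacterial and archaeal copies of amoA, the ammonia oxidation marker gene, at the start and end. If bacteria multiply while nitrate accumulates under octyne, fit a growth model to all four treatments, estimating the surviving bacterial activity separately for each level before assigning shares.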